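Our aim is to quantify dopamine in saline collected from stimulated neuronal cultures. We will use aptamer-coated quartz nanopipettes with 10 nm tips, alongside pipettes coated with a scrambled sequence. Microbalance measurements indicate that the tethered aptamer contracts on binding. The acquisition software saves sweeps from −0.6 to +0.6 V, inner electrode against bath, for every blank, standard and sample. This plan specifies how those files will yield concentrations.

Concentrations will be derived from each pipette's low-current branch. We will identify it by calculating r = log10(|I(+0.5 V)|/|I(−0.5 V)|) in the blank. A value near −0.5 is consistent with good coating and places that branch at positive bias.

The endpoint will be 100 × (I − I0)/I0 at +0.5 V, with I0 taken from the same pipette's blank. We anticipate decreases of up to roughly a tenth. Although negative bias supplies more current, contraction has competing effects there: concentrated charge increases the magnitude, while reduced ion permeability decreases it. At positive bias, both reduce the current.

Standards will extend far below the solution dissociation constant, since saturation may come early. Samples will be interpolated only within the observed responsive range, without imposing a binding isotherm.

A valid response should shift r downward and be absent from scrambled controls. No pipette will be excluded solely for a flat response at negative bias. The permeability explanation remains an assumption and cancellation may be incomplete, so we will report both polarities.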